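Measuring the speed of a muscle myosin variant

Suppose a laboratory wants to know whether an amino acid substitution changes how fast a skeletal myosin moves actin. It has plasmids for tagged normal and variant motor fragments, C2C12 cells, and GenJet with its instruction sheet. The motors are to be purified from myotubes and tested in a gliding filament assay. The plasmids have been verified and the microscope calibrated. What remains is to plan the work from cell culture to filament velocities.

Obtaining enough motor depends on good myotubes, and the sheet's suspension transfection impairs their formation. Leave the myoblasts attached and transfect at roughly 95% confluence. For each 60 mm dish, incubate 5 µg DNA with 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes. Cover the drained cells with a separate 500 µL, add the complexes, and incubate for 20 minutes at 37°C. Add 5 mL growth medium, then change to differentiation medium 3.5 hours later. Feed daily and purify on day 7, pooling dishes because each yields only a fraction of a microgram.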